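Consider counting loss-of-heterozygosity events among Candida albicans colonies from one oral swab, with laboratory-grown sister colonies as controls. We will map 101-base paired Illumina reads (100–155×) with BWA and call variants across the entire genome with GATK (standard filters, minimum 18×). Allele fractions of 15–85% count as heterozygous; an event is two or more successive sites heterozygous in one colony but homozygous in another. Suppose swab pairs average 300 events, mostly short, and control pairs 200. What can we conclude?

What strikes me first is the 200 events between laboratory sisters. Colonies separated by a few dozen generations should usually differ by no real loss-of-heterozygosity events, or occasionally one. So nearly all of those 200 must come from the measurement.

I can see how that would happen. The analysis covers the entire genome, including subtelomeres, major repeat sequences and gene families such as ALS and TLO, where 101-base reads are easily misplaced. Reads from a slightly different copy can create an apparent allele fraction near 15%, so a site is called heterozygous at 17% in one colony and homozygous at 13% in another. Neighbouring sites share the same reads and flip together, which means requiring two successive sites gives little protection. The result would be many short events, just as observed. Simple undersampling of true heterozygotes worries me much less, since a 50% allele almost never falls below 15% at 100×.

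Could I subtract the controls and call the remaining 100 real? Only if the background were the same in both kinds of pair, and it would need to rise by just half to explain the whole excess. Differences in depth, insert size, library batch or the strain's repeat content could plausibly do that. Swab colonies may truly differ more than sisters, but even a change in repeat copy number could be scored as many false events.

I would conclude that the counts are dominated by artefact, and that they establish neither 300 nor 100 real events per pair. I would mask repeats and regions of low mappability or abnormal depth, require a clear change from roughly 50% to nearly 0% or 100%, and check that control pairs and duplicate libraries fall close to zero. Tracts that survive, especially long ones or short ones confirmed by locus-specific sequencing, would then be evidence of diversity within that mouth.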